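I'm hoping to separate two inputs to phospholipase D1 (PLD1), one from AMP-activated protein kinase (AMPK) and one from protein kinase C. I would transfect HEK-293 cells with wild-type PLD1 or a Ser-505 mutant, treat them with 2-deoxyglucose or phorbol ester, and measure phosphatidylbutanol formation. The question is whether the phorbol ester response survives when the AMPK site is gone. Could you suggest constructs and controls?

A missing response is informative only when the mutant enzyme still works at rest. The customary S505A appears to lack basal activity, though that observation is only anecdotal, and an inactive lipase would make both inputs seem to need Ser-505. S505Q retains basal activity while losing AMPK phosphorylation and the 2-deoxyglucose response. Include empty vector and an expression blot, and verify that vector-subtracted resting activity resembles wild type at equal expression. Build S505Q, confirm that phosphorylation and 2-deoxyglucose stimulation are gone, and then use it to ask your phorbol ester question.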